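Under blue light, the catalyst deazaflavin oxidises the solvent DMSO and hastens its own breakdown. It therefore looks weaker than it is when compared with iridium catalysts in a DMSO-rich mixture chosen to dissolve them.

Likewise, new RNA-making enzymes are often screened in the mildly alkaline buffer developed for the standard T7 enzyme. Those that prefer mild acidity yield little and may be discarded. In both cases, the score partly measures tolerance of a rival's conditions.

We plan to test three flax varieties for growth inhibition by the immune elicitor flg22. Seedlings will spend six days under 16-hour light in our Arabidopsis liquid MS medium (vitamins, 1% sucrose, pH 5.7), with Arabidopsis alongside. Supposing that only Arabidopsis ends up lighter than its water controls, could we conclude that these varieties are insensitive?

Here too, newcomers face a recipe developed for something else, which can conceal what they are capable of. Flax stands where deazaflavin did, while Arabidopsis, like T7, is on home ground and verifies only the peptide. Responsive varieties could be labelled insensitive.

In poppy, 1% sucrose can mask inhibition, possibly by offsetting the growth cost of defence. For flax this is only a suspicion, so check before concluding anything.

1. Cross 0% and 1% sucrose with water and 5 µM flg22, keeping MS strength and medium replacement constant.
2. Weigh at least eight seedlings per treatment, and repeat independently.
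3. Adopt the medium giving healthy controls and reproducible inhibition.
4. If neither does, check the reactive oxygen burst before reporting insensitivity.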